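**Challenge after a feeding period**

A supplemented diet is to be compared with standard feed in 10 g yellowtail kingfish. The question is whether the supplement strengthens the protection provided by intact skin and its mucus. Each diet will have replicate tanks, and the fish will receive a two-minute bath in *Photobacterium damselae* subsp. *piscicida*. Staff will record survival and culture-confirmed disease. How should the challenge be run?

Because this bacterium crosses skin and mucus poorly, brief baths leave most of the dose question unresolved in small kingfish: survival stays relatively high and does not consistently follow concentration. When a trial simply needs dose-dependent mortality, we make a 1–2 mm tail cut under anesthesia first. This project, however, asks about intact skin. A cut or an injection would bypass the very barrier under study, so the ordinary bath is correct.

1. Obtain ethical approval and agree on humane endpoints, since some uncut fish do die.
2. Plan fish and tank numbers around modest disease in controls, because fewer cases make a dietary difference harder to detect.
3. Net and transfer gently, as scrapes and lost mucus would alter what you are measuring.
4. Plate a sample of each bath to confirm that both diet groups receive the same live exposure.
5. Immerse all fish uncut for two minutes, and compare disease and survival between diets with the tank as the replicate, because feed is assigned by tank.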